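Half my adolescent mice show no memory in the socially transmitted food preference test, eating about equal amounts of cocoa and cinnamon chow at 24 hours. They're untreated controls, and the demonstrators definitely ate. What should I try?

I'd first suspect too little interaction or too little eating at test. Check individual intakes and flavor assignments, since a cocoa or cinnamon bias can cancel learning in half a counterbalanced group.

1. Give familiar cagemates 30 minutes together immediately after the demonstrator feeds, and confirm muzzle sniffing.
2. Habituate to powdered chow and cups for two days, then test for one to two hours at dark onset after a short fast. Catch spillage, and distrust totals below about 0.2 g.
3. Test naive adolescents on fresh 2% cocoa versus 1% cinnamon, adjusting until neither is favored.

If it persists, test a separate group immediately after interaction to distinguish acquisition from forgetting. Judge the group mean against 50%, keeping the apparent nonlearners in, because some score near chance even when the assay works.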